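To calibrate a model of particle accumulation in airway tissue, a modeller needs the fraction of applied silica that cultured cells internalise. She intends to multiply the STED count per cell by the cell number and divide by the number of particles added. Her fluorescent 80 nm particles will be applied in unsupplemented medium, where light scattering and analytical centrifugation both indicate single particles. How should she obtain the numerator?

A hasty fraction could treat hundreds of particles as one. Without serum, silica dispersed in suspension can form micrometre-sized agglomerates on membranes. If one particle gives brightness b, then n overlapping particles give roughly nb. Above the detector ceiling, peaks flatten and watershed finds no valleys. Reducing excitation until nb fits pushes b into the background. Counting therefore requires keeping n small. Expose with 10% serum, verify discrete spots on exposed cells, and then count. The resulting fraction applies with serum and remains approximate, since spots can contain several particles.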